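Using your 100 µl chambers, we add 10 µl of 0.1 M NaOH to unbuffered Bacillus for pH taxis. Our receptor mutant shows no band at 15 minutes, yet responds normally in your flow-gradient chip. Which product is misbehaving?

Most likely neither product is at fault, and the NaOH dose is the problem. Adding 10 µl of 0.1 M to 100 µl gives about 9 mM, which approaches pH 12 in unbuffered medium. That can stop or kill Bacillus, and hydroxide spreads over millimetres within minutes, faster with the mixing from pipetting. By 15 minutes there may be no tolerable zone left for a band, and even where one forms, it reflects how cells cope with alkaline medium as well as how they steer. The flow chip continually renews its gradient, so I'd trust that result: your mutant can sense pH over the range tested there.

The quickest check is to repeat the addition with wild type and mutant side by side, adding a broad-range pH indicator to a spare chamber and filming from the start. If the whole chamber turns strongly alkaline and swimming stops, it's the dose. If the cells keep swimming but the colour evens out and an early band fades, you're looking too late. If wild type bands and the motile mutant doesn't, the mutant may behave differently at the raised background pH, or have a real defect in a pH range or steepness the chip didn't cover. Test that by varying background pH and gradient separately in the chip.

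For the next run, suspend the cells in weak buffer, around 1 mM phosphate at pH 7, and replace the NaOH with a small agarose plug containing 10 to 50 mM buffer at pH 8.5, such as TAPS. This limits the maximum pH and avoids stirring the chamber. Include a pH 7 plug as a control, film the first 30 seconds, then image every 10 to 30 seconds for the first ten minutes. Check that the medium far from the plug stays at pH 7. Keep the cell density modest, since Bacillus uses up oxygen quickly and can stop swimming or gather at air edges instead.

If the band remains unreliable, use the chip for your comparison, as it suits measurements that need a steady gradient for 15 minutes.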